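Dear colleague,

EDTA is used to part ribosomes into their two subunits. It works by removing magnesium, but that also slackens the ribosomal RNA, and proteins such as RPS10 fall away. Anyone examining only the subunit fractions would think them missing. A treatment has more effects than the one we chose it for, which brings me to your plan.

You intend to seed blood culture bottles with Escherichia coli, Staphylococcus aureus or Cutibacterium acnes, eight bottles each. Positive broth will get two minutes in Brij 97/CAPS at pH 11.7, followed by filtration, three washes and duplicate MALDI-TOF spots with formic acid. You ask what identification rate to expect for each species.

You too will break something apart and keep only one fraction, so anything unintentionally broken will seem absent. Your buffer corresponds to the EDTA, and your filter to the subunit fractions. The first two species should do well, but C. acnes may fail entirely, and you might blame the instrument's library.

Despite that organism's thick wall, this buffer reportedly lyses it, so that it is lost during filtering. Neisseria meningitidis often fails too. Laboratories differ on this, so test each species instead of judging by wall type. First confirm that its colonies identify. If its bottles repeatedly fail, treat equal portions of a blood-free suspension with buffer or saline, filter both, and compare spectra and microscopic counts. Meanwhile, identify C. acnes from anaerobic subculture of untreated broth.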